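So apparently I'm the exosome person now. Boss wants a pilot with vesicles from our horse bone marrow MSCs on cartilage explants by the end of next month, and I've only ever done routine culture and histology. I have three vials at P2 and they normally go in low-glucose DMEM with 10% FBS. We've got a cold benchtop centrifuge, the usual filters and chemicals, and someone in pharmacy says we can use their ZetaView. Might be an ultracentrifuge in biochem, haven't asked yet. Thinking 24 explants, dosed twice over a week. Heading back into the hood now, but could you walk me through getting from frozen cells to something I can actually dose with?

I'd collect serum-free and concentrate by ultrafiltration, which needs no ultracentrifuge. Order 100 kDa Amicon-15s and qEV columns today, and book cartilage.

Thaw one vial and expand to six to eight T175s by P4 (about two weeks). At 80% confluence, wash three times with PBS and give each 20 mL serum-free DMEM for 48 hours, then check counts and viability.

Spin cold at 300 g for 10 minutes and 2,000 g for 20, filter at 0.22 µm, and concentrate to 0.5 mL. Run the column and reconcentrate, or wash twice with PBS in the Amicon for a cruder prep. Sterile-filter, count on the ZetaView, and freeze single-use aliquots at −80°C.

Try 10⁹ particles per explant in 0.5 mL. Twelve explants dosed twice need 2.4 × 10¹⁰, so check yield early. Give the other twelve identically processed cell-free medium.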